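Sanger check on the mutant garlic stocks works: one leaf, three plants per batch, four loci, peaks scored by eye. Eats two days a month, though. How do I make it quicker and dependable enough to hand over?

Keep the assay and automate the scoring, which is probably both the slowest part and the hardest to hand over.

1. Use a fixed plate layout and aliquoted mixes, with parent, known mutant and water controls, and outsource cleanup with the sequencing.
2. Call traces against saved references in Geneious or Tracy. Start by requiring Q30 flanking bases and flagging secondary peaks above 20%, then inspect only flagged or unexpected calls. Also flag peak ratios that differ from the controls, since a chimeric plant can fall below that cutoff, and retest those plants on another leaf and a root.
3. Validate on a few months of old traces.
4. Write a page of pass, repeat and hold rules with example traces, and have your successor run one batch blind.

Keep the three plants separate, since pooling can hide an off-type. If these are known SNPs or small indels and you have a qPCR machine, KASP gives same-day calls once validated against Sanger.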